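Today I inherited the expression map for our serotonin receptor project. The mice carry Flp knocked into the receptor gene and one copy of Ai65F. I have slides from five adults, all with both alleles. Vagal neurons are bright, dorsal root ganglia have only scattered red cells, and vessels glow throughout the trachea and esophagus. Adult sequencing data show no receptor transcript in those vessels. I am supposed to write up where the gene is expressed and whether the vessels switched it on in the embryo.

Ai65F can make real, reproducible tdTomato in tracheal, bladder and gut vessels without Flp. My vessels are therefore probable background, and absent adult transcript cannot distinguish that from embryonic expression. Evidence for this leak is limited, so I will image the same organs in reporter-only mice, matching copy number, staining and exposure. Shared labeling comes off the map, and only Flp-dependent labeling merits a developmental explanation. The cross could also report vagal neurons well while missing most expressing dorsal root neurons, so I will check unlabeled cells for transcript in both.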